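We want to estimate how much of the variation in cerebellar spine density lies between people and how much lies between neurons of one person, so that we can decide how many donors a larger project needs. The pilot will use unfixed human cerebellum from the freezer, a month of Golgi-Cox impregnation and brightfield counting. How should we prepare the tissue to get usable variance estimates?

Start from how a count arises. A neuron enters the data only if deposit fills it, and a spine only if both it and its parent dendrite fill. So:

Cells available = cells present × fraction stained.

Observed spine density = true density × fraction of spines stained.

With n cells per donor, the variance of a donor's mean is the within-donor variance divided by n. You therefore need plenty of cells, each with visible spines.

In this tissue, both stained fractions depend on temperature. A month at room temperature leaves n at roughly a quarter of its value near 0 °C, making that variance about four times larger if you score every available cell. At 37 °C the spine fraction collapses, and extra donors cannot restore it.

Cold shortens maximum visible reach by around 15% relative to room temperature, but reach appears in neither formula.

It follows that you should immerse thawed 3 mm slabs in 1% each of potassium dichromate, potassium chromate and mercuric chloride, a toxic mixture, and hold them in ice water in darkness. Renew it on days 1, 8, 15, 22 and 28, and take your pilot counts from slabs removed on day 30.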